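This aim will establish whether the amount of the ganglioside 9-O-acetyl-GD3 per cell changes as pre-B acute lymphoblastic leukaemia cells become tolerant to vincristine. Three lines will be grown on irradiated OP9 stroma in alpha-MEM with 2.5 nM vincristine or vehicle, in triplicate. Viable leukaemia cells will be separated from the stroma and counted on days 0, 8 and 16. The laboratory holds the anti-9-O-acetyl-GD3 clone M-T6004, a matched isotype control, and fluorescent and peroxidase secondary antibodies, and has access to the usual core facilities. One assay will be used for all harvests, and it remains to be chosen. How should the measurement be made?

The quantity required is the amount of a lipid per cell. Flow cytometry of live cells is the convenient use of this antibody, needs little material and excludes residual stroma, but it reports only epitope accessible at the surface. The ganglioside also resides in internal membranes, and cells surviving vincristine may differ from vehicle cells in how they distribute it, particularly since the drug disturbs the microtubules that carry membrane traffic. Surface staining could thus change while content stayed constant, and an isotype control would not reveal this.

Permeabilising the cells does not reliably solve the problem. Aldehydes fix gangliosides poorly, while alcohols and many detergents extract or redistribute them. Deliberate solvent extraction, however, collects both pools. Separating the extract by thin-layer chromatography and overlaying it with M-T6004 and the peroxidase secondary would give a band attributable to the lipid, independent of its former location. Mass spectrometry could also serve, but would require standards and method development beyond what a relative comparison needs.

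Extraction has its own weaknesses. Stromal carryover and dead cells cannot be gated out, but the planned separation of viable leukaemia cells largely deals with both. Tolerant cells may be larger, yet extra lipid in a larger cell is still a real change in amount per cell, so cell count remains the right denominator. The serious chemical risk is loss of the acetyl ester, which the alkaline treatment commonly used to remove phospholipids would destroy.

The measurement will therefore be made by thin-layer immuno-overlay of total lipid extracts, loading equal numbers of viable cell equivalents and comparing band density with vehicle at each harvest. Extracts will be prepared without any alkaline step and stored dry and frozen until they can be run together. Each plate will carry a dilution series of pooled extract to keep readings within a calibrated range. There is good reason to expect this to resolve changes of around twofold, though subtle shifts may escape it.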